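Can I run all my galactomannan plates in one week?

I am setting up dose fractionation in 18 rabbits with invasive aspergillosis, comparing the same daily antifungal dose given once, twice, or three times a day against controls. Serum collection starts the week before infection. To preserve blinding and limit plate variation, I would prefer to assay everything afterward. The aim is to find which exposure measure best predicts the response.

You can batch everything collected after inoculation, but read the earlier samples straight away. Rabbits can have a high galactomannan index before infection and stay high regardless of treatment. If a couple land in your once-daily group, that schedule will look inferior and you may pick the wrong exposure measure. Subtraction won't reliably reveal a masked response, and excluding them afterward could gut the group.

Assay during acclimatization, before catheter surgery, against a prespecified cutoff. Start with 0.5 and check that it suits your uninfected rabbits. Retest positives on a new sample, swap out those that persist, and investigate feed, bedding, fluids, and antibiotics. Assay again within a day before inoculation, and hold randomization until the results arrive. This does not compromise blinding, because no groups exist yet.

Budget for 18/(1 − p) rabbits, where p is the fraction rejected. If p were one-third, that would mean 27 on average, or 32 for about 90% assurance. The supporting evidence is limited and your colony may be unaffected, so estimate p from your first arrivals.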